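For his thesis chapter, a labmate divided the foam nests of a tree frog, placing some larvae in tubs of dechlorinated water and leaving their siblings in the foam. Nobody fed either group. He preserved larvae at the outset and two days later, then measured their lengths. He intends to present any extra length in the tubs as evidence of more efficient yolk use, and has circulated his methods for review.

The interpretation needs one more observation, which is what the larvae have inside them. Two days is long enough for tadpoles in seemingly clean tubs to fill their intestines and defecate while those in foam stay full of yolk. They may also use yolk faster, and length cannot untangle these effects.

He should photograph the underside of every preserved larva under a dissecting microscope, slitting opaque bellies. Yolk, foreign contents and feces each need their own score, judged against the nest group.

If the tub larvae have eaten, his two sampling times cannot show whether extra growth came first. He could then claim only greater growth in water, listing yolk use and incidental feeding as possibilities. Full guts would not prove that feeding caused it. That contribution remains unmeasured, and larvae in nests may have energy costs of their own.

An efficiency claim would require a repeat with earlier samples, ideally using rinsed animals, filtered water and frequent tub changes. He should check guts again and divide dry tissue added by dry yolk consumed, excluding gut contents, over the period before ingestion.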